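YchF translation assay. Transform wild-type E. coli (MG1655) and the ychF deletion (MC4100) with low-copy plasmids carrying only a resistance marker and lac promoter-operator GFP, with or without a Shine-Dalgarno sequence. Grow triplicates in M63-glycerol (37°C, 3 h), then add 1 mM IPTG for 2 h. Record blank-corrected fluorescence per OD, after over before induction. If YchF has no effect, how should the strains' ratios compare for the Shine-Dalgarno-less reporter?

The obvious expectation is equal ratios, since both strains carry the same reporter and YchF is assumed not to matter.

That requires the promoter to respond equally to IPTG in both, and here it cannot. MG1655 has chromosomal lacI, whereas the Δ(argF-lac)U169 deletion in MC4100 removes it, and the plasmids supply none. In MG1655, GFP is repressed until IPTG is added. In the MC4100 deletion strain, it is expressed throughout and IPTG has no repressor to release.

The ratios should therefore differ even if YchF does nothing: well above 1 for wild type, provided the weak reporter rises above autofluorescence, and roughly 1 for the deletion. This would mimic a need for YchF in translation without a Shine-Dalgarno sequence. The Shine-Dalgarno reporter should show the same split, exposing the artefact, but normalizing to it cannot be trusted to rescue the comparison.

Move the ychF deletion into MG1655, for example by P1 transduction, and compare both reporters in that matched pair. Only then does no YchF effect predict equal ratios.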